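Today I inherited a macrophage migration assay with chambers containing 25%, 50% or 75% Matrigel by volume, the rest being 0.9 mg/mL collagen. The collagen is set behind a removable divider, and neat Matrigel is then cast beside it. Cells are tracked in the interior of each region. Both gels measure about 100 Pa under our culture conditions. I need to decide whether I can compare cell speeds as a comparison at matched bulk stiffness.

I would expect trouble if these percentages described liquids stirred together before setting. The networks would then dilute each other and lose connectivity, leaving the 50% and 75% gels softer than either pure material. Here, though, each gel sets separately at its full concentration. The percentages only tell me how much of the chamber each occupies, and the tracked cells are away from the boundary. The pure moduli therefore apply. I will compare speeds as planned, using chambers as replicates, and report the bulk stiffness as matched.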